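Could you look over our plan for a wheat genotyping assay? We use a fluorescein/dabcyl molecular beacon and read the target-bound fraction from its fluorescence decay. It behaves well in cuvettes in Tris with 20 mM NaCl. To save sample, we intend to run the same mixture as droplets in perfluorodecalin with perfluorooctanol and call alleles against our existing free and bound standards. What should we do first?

Bring every aqueous feed, including the sample, to 150 mM NaCl and record fresh standards. In that oil, low salt can distort a hairpin's decay even if salt makes no difference in a cuvette, so your present buffer could give false bound fractions.

Next, compare droplet and cuvette lifetimes and amplitudes for free and bound beacon. Increase salt in both until they agree, since 150 mM comes from a single hairpin system. Confirm that the beacon still distinguishes your alleles. If discrimination requires low salt, try a better-passivating surfactant and compare again.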